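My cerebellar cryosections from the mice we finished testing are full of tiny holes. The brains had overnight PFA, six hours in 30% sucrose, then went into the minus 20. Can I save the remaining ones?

You can very likely save any brains that are still unfrozen, but holes in those already frozen are permanent. This sounds like ice crystal damage: six hours is too short for sucrose to penetrate a whole mouse brain, and slow freezing at minus 20 lets large crystals grow.

For the unfrozen brains, I would do the following, taking one through first as a test.

1. Put them in 15% sucrose in PBS at 4 °C until they sink, usually overnight, then in 30% until they sink again, usually one to three days. Use at least ten times the tissue volume.
2. Blot off the surface liquid and let them sit in OCT in a mold for 15 to 30 minutes.
3. Freeze the mold in isopentane chilled with dry ice to about minus 40 to minus 50 °C, removing it once the block is fully opaque. Powdered dry ice also works. Avoid direct immersion in liquid nitrogen, which tends to crack blocks.
4. Store them tightly wrapped at minus 80, and let them equilibrate in the cryostat for at least 30 minutes before cutting at about minus 20.

If they are all frozen already, cut a few sections from each and check them with a quick Nissl stain, since the damage can vary. Thawing in cold 30% sucrose, infiltrating fully and refreezing quickly may improve cutting, but it won't close the holes and can add damage, so try it only if the tissue crumbles, starting with your least valuable brain.

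Moderately damaged tissue cut at 30 to 40 µm may still serve for gross anatomy and calbindin staining for Purkinje cell counts. I wouldn't trust it for fine dendritic or synaptic measurements, or for assessing vacuolation, which this artifact mimics. Since these brains are tied to behavioral data, set your quality criteria blind to group, and compare only brains frozen the same way so that processing doesn't masquerade as a phenotype.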